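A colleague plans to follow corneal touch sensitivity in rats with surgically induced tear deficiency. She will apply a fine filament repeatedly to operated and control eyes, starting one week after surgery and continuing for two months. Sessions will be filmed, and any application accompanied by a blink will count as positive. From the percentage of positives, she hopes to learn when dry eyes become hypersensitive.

The scoring needs one change: every application should have one entry for blinking during pressure and another for blinking immediately after release.

A week after losing both lacrimal glands, an eye blinks less than the sham eye while pressed, but often blinks on release, which sham eyes rarely do. Her rule would turn that reduced pressure response into an early onset of hypersensitivity. This is established in male Wistar rats with the opposite eye as control, so she should check it in her own model. In those rats, pressure and combined scores both exceed sham at four and eight weeks, so late agreement cannot vouch for the first session.

She should keep the hold and release window constant. At every session she should calculate the percentages of applications with a pressure blink, a release blink and either, counting each application once for the last.

I recommend proceeding on that basis. Where pressure and combined comparisons agree, she can state her rule and continue. Where they conflict, she should report both and not date hypersensitivity from the combined score alone.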